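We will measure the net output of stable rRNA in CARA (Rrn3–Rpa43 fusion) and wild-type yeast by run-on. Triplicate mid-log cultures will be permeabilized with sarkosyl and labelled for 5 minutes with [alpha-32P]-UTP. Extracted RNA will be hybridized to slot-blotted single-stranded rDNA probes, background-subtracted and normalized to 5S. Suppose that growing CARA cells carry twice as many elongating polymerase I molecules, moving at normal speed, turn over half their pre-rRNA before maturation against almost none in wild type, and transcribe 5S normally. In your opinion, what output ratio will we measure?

Sarkosyl permeabilization depletes endogenous nucleotides and prevents new initiation, while polymerases already on the DNA extend their transcripts using the supplied nucleotides. The detergent also disrupts normal processing and turnover. Label incorporated during a five-minute run-on therefore mainly reports the number of engaged polymerases, regardless of whether their transcripts would have survived in a growing cell.

With twice as many elongating polymerase I molecules and unchanged 5S transcription, you should measure a CARA to wild-type ratio of about 2, provided the probes are in excess. The true net output ratio is about 1, because twice the synthesis multiplied by one-half survival equals the wild-type yield. Reading the run-on as stable rRNA output would overestimate it roughly twofold, and neither triplicates nor 5S normalization would reveal this.

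Keep the run-on as a measure of polymerase loading. For net output, pulse-label intact cells with tritiated uracil, chase, and quantify mature 18S and 25S rRNA, or multiply steady-state rRNA per cell by the growth rate of each strain.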